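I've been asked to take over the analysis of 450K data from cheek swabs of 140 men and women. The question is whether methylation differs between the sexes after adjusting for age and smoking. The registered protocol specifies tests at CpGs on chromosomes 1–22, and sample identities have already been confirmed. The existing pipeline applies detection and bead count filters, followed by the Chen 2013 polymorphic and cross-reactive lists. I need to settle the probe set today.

Seeing a sex comparison next to that polymorphic list makes me pause. The list flags no X or Y probes, so anyone who tests those chromosomes after applying it keeps variant-affected probes in data they believe are clean. In that situation I would count the entries by chromosome and bring in a recent annotation with X coverage.

But our protocol tests chromosomes 1–22. Sex is the predictor, and every outcome is an autosomal CpG. No X or Y probe will enter a model, so the gap in the list cannot affect these tests. Having both men and women in the cohort doesn't change what the list covers on the autosomes.

I'll use the pipeline as it stands. That means selecting the autosomal probes, running the detection and bead count filters across all samples, and removing the probes on both lists. I'll write down the list versions, thresholds and numbers removed as I always do, then fit methylation against sex with age and smoking as covariates.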